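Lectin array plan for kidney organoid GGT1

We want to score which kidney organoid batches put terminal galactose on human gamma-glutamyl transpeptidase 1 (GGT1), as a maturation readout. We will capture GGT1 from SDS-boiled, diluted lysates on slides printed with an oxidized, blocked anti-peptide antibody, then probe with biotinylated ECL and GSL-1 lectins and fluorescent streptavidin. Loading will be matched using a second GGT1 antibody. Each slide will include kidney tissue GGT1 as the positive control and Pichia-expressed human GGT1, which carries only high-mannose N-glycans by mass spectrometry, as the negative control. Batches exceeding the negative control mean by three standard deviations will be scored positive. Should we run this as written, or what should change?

We have covered several of the usual troubles. Boiling in SDS should expose the peptide epitope and break up complexes, dilution protects the capture antibody, and oxidation with blocking should suppress binding to that antibody's own glycans. The second antibody handles differences in loading. What we are trusting most is that the Pichia protein gives the signal an organoid sample would give if its GGT1 had no terminal galactose.

Could it read too high? Pichia is not expected to add galactose, but the mass spectrometry describes N-glycans and does not measure lectin binding. Dense yeast mannans, O-linked sugars or denatured protein might support weak off-target binding, raising the cutoff and hiding real positives. ECL and GSL-1 are not mannose lectins, so that is only a possibility. The opposite error is easier to imagine. Organoid lysates bring abundant galactosylated proteins that the yeast preparation lacks, and a little sticking to the spot could clear three standard deviations of a clean control. Kidney tissue would still light up, and every slide would look fine.

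So we need the baseline to come from each sample. Removing galactose enzymatically tells us whether binding depends on that sugar, although it would strip contaminants too. Blocking capture with the immunizing peptide tells us whether the signal depends on GGT1. Those two comparisons cover different gaps.

We also cannot treat the lectins as interchangeable. ECL recognizes terminal beta-1,4-linked galactose, whereas GSL-1 prefers alpha-linked galactose and GalNAc. Humans lack the common mammalian alpha-Gal epitope, so GSL-1 could reflect blood group or animal-derived culture material more than maturation.

We should change the scoring, because the Pichia cutoff carries a real, though unproven, risk of misclassifying batches. Run each lysate with two matched controls, one treated with beta-1,4-galactosidase and one with capture blocked by the immunizing peptide. Score on ECL alone, at matched GGT1 loading, calling a batch positive only when it exceeds both controls by three standard deviations. I am fairly confident this will identify terminal galactose on GGT1.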